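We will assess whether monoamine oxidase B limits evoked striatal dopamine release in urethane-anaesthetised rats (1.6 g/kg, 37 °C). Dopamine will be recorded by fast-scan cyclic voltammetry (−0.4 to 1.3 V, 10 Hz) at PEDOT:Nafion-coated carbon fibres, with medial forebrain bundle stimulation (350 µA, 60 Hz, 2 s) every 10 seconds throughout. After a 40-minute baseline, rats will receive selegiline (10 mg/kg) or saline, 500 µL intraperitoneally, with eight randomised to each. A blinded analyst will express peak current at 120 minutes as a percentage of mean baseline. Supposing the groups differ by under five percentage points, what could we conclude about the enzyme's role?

Evoked dopamine comes from a releasable vesicle pool that needs minutes to recover from a two-second, 60 Hz train. With only eight seconds of rest, the 240 baseline trains will drive release down to a small residual signal before either injection. Both groups will then be compared in exhausted terminals, possibly near the detection limit, where an effect on normal release could easily be missed.

A difference under five percentage points therefore would not tell us whether MAO-B normally limits release. We should space trains five to ten minutes apart, confirm stable baseline peaks, and include an MAO-A inhibitor to check that the preparation can reveal an increase.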